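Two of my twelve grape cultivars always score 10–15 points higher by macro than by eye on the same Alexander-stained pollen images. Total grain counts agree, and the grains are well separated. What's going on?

Most likely, your macro is counting small magenta blobs, probably expelled cytoplasm, that cling to viable grains in some grape cultivars. If it counts all grains in the red channel and viable ones in green, the blobs appear only in green, inflating viability while totals still agree.

To check, overlay the macro's calls on a few images from each and look at 20 or so objects you disagree with. If they're blobs, raise the green minimum area to just below the viable grains of your smallest-grained cultivar. Keep the red minimum low enough to retain aborted grains. If blobs and viable grains overlap in size, try requiring a matching red object.

Otherwise, aborted grains are probably passing as viable. If they're partly filled, require magenta across most of the grain, starting at about 70% of its area. If they're dark but green, classify on hue or the red to green ratio instead of brightness. If they're small and shriveled, the higher green minimum should exclude them too.

Should the errors vary from image to image, look for an automatic threshold, which shifts with the mix of grains. Replace it with a fixed cutoff, with exposure and white balance locked. And if the disputed grains are plump and evenly pale pink, your eye may be too strict, so have a colleague score them blind.

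Test any change against hand counts for each of the twelve cultivars, using images you didn't tune it on, and keep one rule for all. If no cutoff works, train a classifier in Labkit or ilastik, or count those two by hand.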